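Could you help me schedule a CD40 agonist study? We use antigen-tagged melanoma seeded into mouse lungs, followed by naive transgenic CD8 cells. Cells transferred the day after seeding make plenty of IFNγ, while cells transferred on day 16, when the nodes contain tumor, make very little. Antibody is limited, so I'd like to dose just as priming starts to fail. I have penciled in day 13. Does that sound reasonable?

Most people would dose just ahead of nodal invasion, but priming has probably failed well before then. Within a week, even small, nonprogressing nodules can activate CD8 cells in clean nodes without making many effectors. Your good early response probably comes from injection debris, so there may be no healthy period to preserve.

Before spending antibody, do the following.

1. Transfer on days 1, 7 and 16, with day 1 serving only as a positive control. Add tumor-free mice and a noninvasive line.
2. For every date, measure CD69 after 24 hours. In parallel animals, measure dye dilution and peptide-restimulated IFNγ after five days.
3. Test nodes for a tumor transcript by calibrated qPCR at transfer and harvest.

If day 7 cells express CD69 and divide but lack IFNγ, give agonist or isotype control with that transfer, and score restoration of IFNγ.

Findings elsewhere are inconsistent, so let this pilot set your date. Rescue is also uncertain, because tumor-derived suppression could matter as much as poor dendritic cell activation.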